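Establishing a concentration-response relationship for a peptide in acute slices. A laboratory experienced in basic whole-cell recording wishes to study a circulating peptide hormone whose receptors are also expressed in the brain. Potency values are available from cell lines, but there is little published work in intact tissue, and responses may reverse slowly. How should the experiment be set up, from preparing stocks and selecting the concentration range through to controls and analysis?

Use one concentration per slice, since slow reversal and desensitization confound repeated applications. Begin with a pilot at about 100 times the cell line EC50 to establish a readout and time to plateau. Then test five or six concentrations in half-log to log steps, from around that EC50 to saturation. Diffusion and peptidases often reduce apparent potency in slices. If the hormone is a vasoconstrictor, start low instead and stay below the concentration that narrows vessels or moves the tissue, since constriction can destabilize recordings and mimic inhibition. For endothelin-1, the ceiling may be only about 200 pM, so check by imaging a vessel in your preparation.

Prepare stocks at 0.1 to 1 mM in the supplier's recommended solvent, correcting for net peptide content, and freeze single-use aliquots in low-binding tubes. Dilute just before use. Adding 0.01 to 0.1% BSA limits adsorption, but it foams, so bubble gently.

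Record five to ten minutes of stable baseline, apply to plateau, and reject cells whose access changes by over 20%. Randomize concentrations across animals and interleave time-matched vehicle controls. Confirm specificity by antagonist pretreatment, and test for direct action with TTX and synaptic blockers. If responses are weak, try peptidase inhibitors.

Start with six to ten cells per concentration across at least five animals. Fit a Hill curve to baseline-subtracted responses, accounting for animal, and report EC50 and maximum with confidence intervals if the curve saturates, plus the proportion responding. Cumulative dosing saves tissue, provided its top response matches a single application.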